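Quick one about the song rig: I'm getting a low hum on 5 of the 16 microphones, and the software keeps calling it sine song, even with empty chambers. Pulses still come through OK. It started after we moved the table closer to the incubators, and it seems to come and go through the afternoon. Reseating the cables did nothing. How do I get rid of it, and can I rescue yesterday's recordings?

The hum is probably vibration from the incubator compressors, which cycle on and off and can overlap the frequency of sine song. Electrical pickup is the other candidate.

1. Record empty chambers while briefly unplugging each incubator in turn, when the hum is present. Check their clocks afterwards.
2. Move the table back if you can. Otherwise, put the rig on a heavy slab over Sorbothane feet, with nothing touching the incubators.
3. If the hum persists, power the rig from a separate circuit, ground it at one point and route microphone cables away from power leads. Swapping a noisy microphone with a quiet one will show whether the fault follows the microphone.

Yesterday's recordings are probably recoverable. Working on copies, find the hum frequencies in stretches without song, apply narrow notch filters and rerun the segmentation, treating all channels alike. Check that empty chambers now give no sine calls and that a clean channel scores as it did before.

If the hum sits on your flies' sine frequency, filtering will remove real song too. In that case, keep the pulse data and mark sine as missing for the affected stretches. Look at spectrograms of the other eleven channels as well, in case they carry a fainter hum.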